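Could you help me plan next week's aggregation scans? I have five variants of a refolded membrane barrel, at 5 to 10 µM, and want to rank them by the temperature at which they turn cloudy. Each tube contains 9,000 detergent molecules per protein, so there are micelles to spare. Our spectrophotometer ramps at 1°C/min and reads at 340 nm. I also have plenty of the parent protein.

Most people would scan those tubes as they stand, trusting the shared ratio. That could reward the concentrated samples, since additional detergent can outweigh additional protein even with micelles to spare.

Start with the parent. Scan 2–10 µM protein in 90 mM detergent, then 1.25–10 µM at 9,000:1. Plot both sets of midpoints against concentration. The first may fall while the second climbs, although that pattern has narrow support and yours may differ. Then bring all five variants to one protein concentration and one detergent concentration, and rank them at 1°C/min.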